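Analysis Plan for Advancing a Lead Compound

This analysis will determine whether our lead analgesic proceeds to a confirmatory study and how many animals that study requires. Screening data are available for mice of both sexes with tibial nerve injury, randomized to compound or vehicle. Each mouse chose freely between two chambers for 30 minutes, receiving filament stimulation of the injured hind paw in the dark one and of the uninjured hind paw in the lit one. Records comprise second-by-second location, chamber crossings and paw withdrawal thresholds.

No effect estimate will enter the advancement decision until vehicle mice of the relevant sex have demonstrated avoidance. Females can fail to acquire it under a protocol effective in males, despite comparable total time in light. Including a sex with no measurable effect would roughly halve the estimate and quadruple the calculated sample size, or wrongly end development. Support for this sex difference is limited, so it will be assessed in our data.

**Outcome.** Noncumulative percent time in light will be derived for six five-minute periods and graphed per mouse, by sex and arm. Shift will equal period six minus period one.

**Model.** A mixed model will include arm, sex, period and all interactions, with repeated measures on mouse. A sex-by-period interaction will count against pooling. Its absence will not authorize pooling.

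**Validity requirement.** A sex will pass if its vehicle group prefers the dark overall, rises across periods, has a mean shift whose 95% confidence interval lies above zero, and contains a majority of rising individuals. Data will be pooled only if both sexes pass with similar behavior. A failing sex will be reported in full as inconclusive and will count neither for nor against the compound.

**Efficacy.** Within validated data, compound and vehicle shifts will be contrasted directly, with a confidence interval. A wide interval spanning zero will not be read as inactivity. Crossings will be reviewed for sedation, recognizing their association with time in light. Thresholds will be analyzed in both sexes for sensory analgesia.

**Sample size.** For 80% power at a two-sided 5% level, mice per arm within each sex will be approximately 16 × (SD/D)², where SD is the standard deviation of shifts and D is the smallest worthwhile difference.

**Contingency.** A failing sex will remain in the program. Its confirmatory testing will await a pilot of intensified stimulation or prior confinement training in each chamber, including sham and unstimulated groups, because these remedies need validation after nerve injury.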